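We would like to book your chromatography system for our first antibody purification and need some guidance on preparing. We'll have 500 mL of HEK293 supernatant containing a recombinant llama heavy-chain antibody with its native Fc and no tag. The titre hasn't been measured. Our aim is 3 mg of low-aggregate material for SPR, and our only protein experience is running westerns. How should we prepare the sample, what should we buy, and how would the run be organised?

I'd use protein A, because some llama heavy-chain subclasses don't bind protein G. Buy a 1 mL prepacked column, a Superdex 200 Increase 10/300 (unless we can lend one), 0.22 µm filters and 30 kDa concentrators.

First estimate the titre by western against an antibody standard, using a secondary that recognises llama heavy chains. Allowing for losses, you need about 10 mg/L. Spin at 4,000 g for 20 minutes, filter and check the pH is 7 to 8.

Book two days. Load overnight at 0.5 to 1 mL/min, wash with 15 mL PBS and elute with 0.1 M glycine pH 3, collecting 1 mL fractions into 100 µL of 1 M Tris pH 8.5. Keep the flow-through. Concentrate to 0.5 mL, run size exclusion in SPR buffer to remove aggregates, and pool the main peak (roughly 80 kDa).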